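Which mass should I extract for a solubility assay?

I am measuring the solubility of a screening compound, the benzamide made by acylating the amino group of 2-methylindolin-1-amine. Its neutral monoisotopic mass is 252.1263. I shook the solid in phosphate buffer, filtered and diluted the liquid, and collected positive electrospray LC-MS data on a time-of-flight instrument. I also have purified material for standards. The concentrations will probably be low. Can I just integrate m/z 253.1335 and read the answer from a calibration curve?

Best answer: Yes, that is the right ion to use.

The name of your starting amine might make some readers hesitate. Free 2-methylindolin-1-amine oxidises readily, and in positive electrospray it can show up mostly as [M+H−2H]⁺ at 147.0917, with only a little [M+H]⁺ at 149.1073. Someone looking for traces of that amine at its calculated mass could miss it.

You have acylated the amino group, though, which removes the reason to expect this behaviour. The drug indapamide is an amide of the very same amine, and it is routinely measured as [M+H]⁺. Sharing an indoline ring is not enough to justify subtracting two hydrogens from your target.

Start by making a fresh solution of your purified benzamide and running it in full scan with the collision energy low. As with any new analyte, this confirms the ion and tells you when the compound elutes.

Next, pull out 253.1335 with a tolerance of about ±0.003 Da, widening or tightening it according to your observed mass error. Integrate only the peak that lines up in time with the standard, and make sure that a buffer blank has nothing there.

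Then make up your calibration series in the same diluted buffer as the samples. This deserves most of your attention, because phosphate can suppress electrospray response. Send the early salt peak to waste, and check that your lowest calibrant stands reproducibly above the noise.

Finally, run the calibrants and samples together, repeating a middle standard through the sequence to show that the response holds steady. Read each concentration from the curve and multiply by the dilution factor. It is also sensible to pass a known solution through one of your filters, since any compound retained there would make the solubility look too low.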